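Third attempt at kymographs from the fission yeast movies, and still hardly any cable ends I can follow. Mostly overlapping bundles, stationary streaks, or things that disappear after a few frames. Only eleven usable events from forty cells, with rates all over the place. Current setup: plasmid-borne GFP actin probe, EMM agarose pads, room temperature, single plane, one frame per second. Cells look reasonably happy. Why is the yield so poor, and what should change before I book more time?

The likeliest problem is that cable ends leave your focal plane. Cables are also bundles of short filaments, so a uniform label offers few trackable features. Stationary streaks may be bundles or, if they last only tens of seconds, endocytic patches. Variable plasmid expression could add to this by stabilising cables.

Before booking, compare dim and bright cells in your movies. Thick, static bundles mainly in bright cells implicate the probe, so choose dim cells or, better, integrate a weakly expressed Lifeact reporter.

Then run a short pilot, ideally on a spinning disc at a steady 25°C. Take five to seven planes 0.4 µm apart through the half of the cell nearest the coverslip, with 50 to 100 ms exposures, at one stack per second for a minute. If vanishing ends reappear in adjacent planes, depth was the problem. Track ends newly emerging from interphase cell tips directly in the stacks, requiring at least five frames, since bending cables slip off a fixed kymograph line. Expect roughly 0.3 µm per second, with real scatter.

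If ends remain scarce, track For3-3GFP dots moving inward from the tips as a proxy for cable flow.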